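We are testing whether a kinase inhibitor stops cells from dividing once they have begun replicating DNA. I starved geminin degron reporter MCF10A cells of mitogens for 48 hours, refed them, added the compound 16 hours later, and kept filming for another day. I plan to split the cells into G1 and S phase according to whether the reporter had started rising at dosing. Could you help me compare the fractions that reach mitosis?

Your dose lands in the first cycle after starvation, when MCF10A cells begin detectable EdU incorporation about an hour after the reporter starts rising. The two roughly coincide in cycling cells, but here your S-phase group would include cells not yet detectably replicating. If those arrest, you could wrongly conclude that the compound acts after replication begins.

Get each onset, t0, by fitting F(t) = a + b·t + c·max(0, t − t0). Apply the same fit to untreated released and cycling wells, filmed until about your dosing time, pulsed with EdU for 10–15 minutes, and promptly fixed. Bin matched cells by time since onset, aiming for over 50 per 20–30 minute bin. The delay d is where median EdU lastingly exceeds reporter-low G1 levels. It should be reproducible, and near zero in cycling wells.

Count a cell as replicating only if t0 + d precedes dosing. Compare mitotic fractions against vehicle, keeping cells dosed between t0 and t0 + d as a separate group. One hour is only a tentative stand-in for d, and individual cells vary, so repeat the comparison without borderline cells.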